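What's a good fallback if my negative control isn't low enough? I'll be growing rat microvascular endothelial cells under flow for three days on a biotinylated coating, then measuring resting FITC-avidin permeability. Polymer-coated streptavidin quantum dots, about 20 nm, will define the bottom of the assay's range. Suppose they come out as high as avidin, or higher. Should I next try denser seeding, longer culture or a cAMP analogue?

All three fixes assume that a bulky probe can only get across where the seal is bad. Being bulky slows a probe at a narrow opening, but tells you little if it can avoid that opening altogether. In that case you can keep improving the seal without ever shutting it out.

Your seal is the junctions, and these dots appear to travel through the cells themselves, using much more of the surface. Their amphiphilic coating may allow this, but that hasn't been established. You could spend weeks repairing a healthy monolayer, and change the baseline you meant to measure.

What I'd try next is a different control, because bigger means slower only among tracers on the same route. In your system, expect the dots' apparent permeability to be roughly four times avidin's. Phycoerythrin-NeutrAvidin, a 300 kDa protein, runs at about a third of avidin's, so it makes a sensible low reference, although it isn't impermeant.

Perfuse it at about 0.1 µM in 1% albumin and image every two minutes for twenty minutes, flushing first each time. Finish with 10 nM platelet-activating factor and overlay the deposits on cell outlines. Avidin should trace the borders, and the larger protein should mark three-cell corners. If you also run dots, expect diffuse signal over cell bodies, sparing the nuclei, and don't count it against your junctions.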